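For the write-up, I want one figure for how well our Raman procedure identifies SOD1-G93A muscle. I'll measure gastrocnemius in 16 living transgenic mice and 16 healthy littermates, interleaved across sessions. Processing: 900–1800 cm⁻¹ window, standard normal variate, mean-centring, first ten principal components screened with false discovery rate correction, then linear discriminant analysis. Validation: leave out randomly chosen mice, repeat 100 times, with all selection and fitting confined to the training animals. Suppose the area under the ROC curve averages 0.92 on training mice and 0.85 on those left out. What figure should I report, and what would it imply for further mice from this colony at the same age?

Let's put the two numbers side by side. The 0.92 comes from mice that helped choose the components and fit the discriminant, so we expect it to be optimistic. The 0.85 comes from mice the model had not seen. We then ask whether information could have leaked across. Whole animals are left out, standard normal variate works on each spectrum separately, and selection and fitting stay within the training set. Interleaving also protects us from mistaking session drift for genotype. The gap of 0.07 looks like ordinary overfitting, which the validation has accounted for.

Could another algorithm give a different answer? It could, but we are reporting the performance of this particular procedure, which includes linear discriminant analysis. A better or worse result from another classifier would not alter that. It would matter if we tried many and reported the winner, but that is not the plan.

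Next we consider precision. The 100 repeats reuse the same 32 mice, so they smooth out the luck of the split without adding independent animals. With 16 per group and an area near 0.85, the standard error is roughly 0.07, suggesting a 95% interval of roughly 0.70 to 0.95. We should estimate that interval at the mouse level, rather than dividing the spread across repeats by ten. Training on fewer than all 32 mice may also make the estimate slightly pessimistic, but probably by much less than this uncertainty.

So we report a cross-validated area under the ROC curve of 0.85. For further mice from this colony, at the same age and measured the same way, we expect about that performance: a randomly chosen transgenic mouse should score as more disease-like than a randomly chosen healthy littermate about 85% of the time. The percentage classified correctly is a separate quantity that depends on the threshold we choose.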